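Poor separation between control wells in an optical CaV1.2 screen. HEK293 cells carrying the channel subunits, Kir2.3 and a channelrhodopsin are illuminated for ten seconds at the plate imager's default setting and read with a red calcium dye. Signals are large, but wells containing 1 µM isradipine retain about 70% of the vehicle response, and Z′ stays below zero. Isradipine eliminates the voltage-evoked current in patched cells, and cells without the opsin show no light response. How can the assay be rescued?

Cut the light dose first. Ten seconds at the default intensity probably admits enough calcium through the channelrhodopsin itself to swamp the CaV1.2 signal, especially as CaV1.2 inactivates. Cells without the opsin cannot reveal this.

- To reduce that bypass, try 1 to 30% of the current intensity, using single 50 to 500 ms flashes or ten 10 ms pulses at 10 Hz. Measure the early rise, and optimize for control separation rather than signal size.
- The next suspect is weak block at rest, because Kir2.3 holds cells very negative and isradipine prefers inactivated channels. Compare 5, 10, 15 and 25 mM potassium with 15 to 30 minutes of drug preincubation. Too much will inactivate the channels and shrink the signal.
- Drug loss to plastic or light is less likely, but prepare fresh, shielded dilutions.

One plate crossing light dose with potassium, each with vehicle or isradipine, should separate the first two. Include opsin-expressing cells lacking CaV1.2 if available, since a response there demonstrates the bypass. Choose a light dose at which isradipine nearly abolishes the response, then confirm Z′ near 0.5 with 16 or more wells per control. Check with ionomycin that the dye isn't saturating, which also hides inhibition.

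If no setting works, move to a less calcium-permeable opsin, or preincubate in modestly raised potassium and trigger with 60 to 75 mM.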